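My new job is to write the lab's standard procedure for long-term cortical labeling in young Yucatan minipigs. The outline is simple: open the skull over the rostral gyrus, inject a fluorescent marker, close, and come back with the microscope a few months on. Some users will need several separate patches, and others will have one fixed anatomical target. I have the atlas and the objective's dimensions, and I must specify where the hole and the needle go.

The usual choice would be to center the target or scatter sites across the exposure, but that assumes bone and brain stay aligned. In pigs this young, they don't. The skull remodels around a brain that barely enlarges, and within roughly one to three and a half months the cortex on the lateral side ends up beneath bone. The midline side stays accessible.

For users with several patches, I'll specify the medial half only, with separation gained rostrocaudally. For a fixed target, I'll have them shift the hole laterally so that the target sits in its medial part. Both layouts need space for the lens and a safe distance from the sagittal sinus and the veins feeding it.

I'll also require a vessel map. Anyone who can't find a patch should follow that map to the lateral rim and widen the hole there before reporting failed labeling.

I can't honestly give an offset in millimeters, since none is established. Our form will ask for site-to-edge distances on both dates so we can work out our own.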